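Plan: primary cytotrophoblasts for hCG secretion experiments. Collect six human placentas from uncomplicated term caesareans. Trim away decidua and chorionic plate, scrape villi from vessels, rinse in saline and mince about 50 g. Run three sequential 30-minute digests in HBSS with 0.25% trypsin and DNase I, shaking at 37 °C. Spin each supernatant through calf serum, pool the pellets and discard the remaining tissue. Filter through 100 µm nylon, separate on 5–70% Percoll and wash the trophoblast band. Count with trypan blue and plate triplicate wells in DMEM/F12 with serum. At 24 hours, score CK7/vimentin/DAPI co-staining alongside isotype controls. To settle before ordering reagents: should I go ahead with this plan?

It helps to trace where the cytotrophoblasts are at each step, since a good purity score says nothing about cells we threw away. They sit just beneath the syncytium, on the villous basement membrane. Trypsin strips the outer layer and releases them into the supernatant, so three 30-minute digests of minced term villi should recover a useful population. Some will remain in the discarded tissue, but we need enough cells for secretion experiments, and further digestion would increasingly release stroma. Starting with about 50 g should leave ample margin for triplicate wells.

Could we damage the cells we keep? Collecting each digest through serum stops the trypsin, and DNase limits trapping in released DNA. The 100 µm filter passes single cells easily, while the broad Percoll gradient separates trophoblasts from most red cells and debris. Serious damage should show up in the trypan blue count or as poor attachment.

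The subtler possibility is a culture that stains well but contains the wrong material. Syncytial fragments are also CK7-positive and vimentin-negative, and they can carry preformed hCG. However, many are removed by filtration and the gradient, and the remainder generally attach poorly and are lost with medium changes. DAPI also lets us recognize anucleate or multinucleated pieces at 24 hours, before extensive fusion. Some fragments with one nucleus could pass, but their contribution should fade, whereas secretion from living cytotrophoblasts rises over the following days as they differentiate.

Fibroblasts and macrophages should be exposed by vimentin, and trimming the decidua removes the main source of extravillous trophoblast. Spontaneous fusion in serum is expected and underlies the hCG production we want to study.

I would go ahead as planned and order the reagents. I am fairly confident that the remaining risks are ordinary variation in yield and purity between placentas, which the planned counts and staining should reveal.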